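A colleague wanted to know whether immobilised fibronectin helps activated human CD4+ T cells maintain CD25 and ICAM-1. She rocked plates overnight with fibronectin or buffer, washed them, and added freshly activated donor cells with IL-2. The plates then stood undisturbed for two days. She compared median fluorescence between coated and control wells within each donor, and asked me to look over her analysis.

Her comparison is sound. Rocking becomes a concern when activated CD4+ cells are themselves kept moving for days, which can reduce CD25 and ICAM-1 even in IL-2. That effect is not seen uniformly, so it needs checking against still wells whenever cultures are agitated. Here the rocking ended before any cells went in, and it cannot have lowered their activation. She should proceed with log2(coated/control) for each donor and marker, report the mean with its confidence interval, and interpret any consistent difference as an effect of the coating.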